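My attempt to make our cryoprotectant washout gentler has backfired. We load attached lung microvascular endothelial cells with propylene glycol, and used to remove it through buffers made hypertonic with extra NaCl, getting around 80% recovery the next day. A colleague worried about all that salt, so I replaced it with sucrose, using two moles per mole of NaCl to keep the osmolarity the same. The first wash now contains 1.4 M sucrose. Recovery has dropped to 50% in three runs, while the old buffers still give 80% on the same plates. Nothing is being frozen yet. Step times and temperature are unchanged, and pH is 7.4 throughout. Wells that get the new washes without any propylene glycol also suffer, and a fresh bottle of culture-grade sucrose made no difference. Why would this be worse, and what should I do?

Your sucrose wash is almost certainly much more hypertonic than the old one and is overshrinking the cells, which fits the damage without propylene glycol. The two-for-one swap fails at this concentration because sucrose displaces a lot of water and behaves nonideally. At 1.4 M it contributes about 2.4 Osm/kg, against 1.3 for the 0.7 M NaCl it replaced.

Sucrose may also be harder on attached endothelial cells than NaCl at the same osmolality, though that isn't settled and needs checking in your cells. The wash is about six times as viscous as water too, so shear and carryover may contribute.

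I'd go back to the salt buffers, since brief exposure is evidently well tolerated. If you still want sucrose:

1. Match every wash by osmolality. About 0.95 M sucrose replaces 0.7 M NaCl, and 0.55 M replaces 0.35 M, in the same base buffer.
2. Check them undiluted, ideally on a vapor pressure osmometer, because diluting and multiplying back underestimates concentrated sucrose.
3. Compare the old, current and matched washes on one plate, with and without propylene glycol. Include NaCl at about 1.25 M, which should also hurt if osmolality is the cause. If sucrose does worse at matched osmolality, the solute matters too, and sucrose needs its own lower limit.

Look at the wells straight after washing. If matched sucrose still strips cells, pipette slowly down the wall or replace only half the salt. To improve on 80%, try a weaker first wash with some propylene glycol in it, which softens both the initial swelling and the later shrinkage.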